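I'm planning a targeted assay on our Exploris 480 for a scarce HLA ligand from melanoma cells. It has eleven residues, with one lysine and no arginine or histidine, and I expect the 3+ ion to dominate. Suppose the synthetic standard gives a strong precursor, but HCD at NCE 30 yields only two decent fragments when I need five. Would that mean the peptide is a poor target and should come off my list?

Not yet. Three charges exceed its one basic residue, and such precursors have lower optimal energies as a group. The best setting can be in the mid-teens, even for getting five good fragments, so weak spectra at 30 could just reflect too much energy. I can't assume any particular value, though. I'll infuse the standard, sweep NCE from 4 to 42 in steps of 2 for each charge state, and find where the fifth strongest fragment of at least three residues peaks. I'll use that energy and judge the peptide there.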